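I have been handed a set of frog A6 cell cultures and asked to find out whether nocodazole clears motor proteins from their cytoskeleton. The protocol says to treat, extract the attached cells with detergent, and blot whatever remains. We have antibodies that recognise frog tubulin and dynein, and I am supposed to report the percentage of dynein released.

What else stays attached? Nuclei do, and they can collect protein during treatment. In human cells, nocodazole can lower residual tubulin while raising dynein, dynactin, BICD2 and LIS1, apparently at the nuclear envelope. My band would then show envelope gain minus microtubule loss, so I cannot call it release. I will confirm disassembly with tubulin and report dynein's net change. I don't know whether frog cells do this, so I will examine nuclear rims in drug and vehicle cultures, both before and after extraction.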